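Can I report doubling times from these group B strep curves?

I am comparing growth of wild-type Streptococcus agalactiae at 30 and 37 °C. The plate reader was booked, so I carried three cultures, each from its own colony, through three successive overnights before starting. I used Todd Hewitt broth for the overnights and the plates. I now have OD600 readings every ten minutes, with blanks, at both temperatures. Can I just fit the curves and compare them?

A hasty fit through the whole curve would overestimate the doubling time by mixing lag and stationary phase with exponential growth. Choose the right window and your data should serve.

Three overnights would worry me if they had been in chemically defined medium. There, S. agalactiae can become enriched for mutants of FabT, the repressor of fatty acid synthesis, within one to three cultures, so the curves may no longer describe the wild type. You used Todd Hewitt throughout, where that selection has not been seen. Your passages give you no reason to repeat the experiment or sequence fabT.

Subtract the blank and plot ln(OD600) against time for each well. Fit the straight stretch that lies above the noise and below the bend toward the plateau. Its slope is the growth rate, and the doubling time is ln(2) divided by that slope. Average any technical wells, then compare the temperatures within each starting culture. Report the mean and spread across your three cultures, and list lag separately.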